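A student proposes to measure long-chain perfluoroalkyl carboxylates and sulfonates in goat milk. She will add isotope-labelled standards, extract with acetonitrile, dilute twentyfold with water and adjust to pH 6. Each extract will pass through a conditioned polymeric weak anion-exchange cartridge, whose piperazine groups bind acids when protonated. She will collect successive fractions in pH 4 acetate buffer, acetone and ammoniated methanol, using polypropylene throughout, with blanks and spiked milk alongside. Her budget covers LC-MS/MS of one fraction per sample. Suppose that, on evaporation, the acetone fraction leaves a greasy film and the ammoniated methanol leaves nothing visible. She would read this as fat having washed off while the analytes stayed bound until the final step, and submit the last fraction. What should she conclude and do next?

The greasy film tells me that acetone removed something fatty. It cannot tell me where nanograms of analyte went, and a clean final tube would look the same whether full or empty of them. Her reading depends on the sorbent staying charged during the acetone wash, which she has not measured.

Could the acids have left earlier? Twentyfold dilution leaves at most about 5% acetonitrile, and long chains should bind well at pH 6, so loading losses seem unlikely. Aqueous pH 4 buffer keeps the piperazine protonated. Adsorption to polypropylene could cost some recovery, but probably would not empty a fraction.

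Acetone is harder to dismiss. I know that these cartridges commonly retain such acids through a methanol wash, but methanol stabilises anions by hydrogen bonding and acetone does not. Does that difference give the analytes a way off? Poorer solvation does not by itself free an anion from a fixed positive charge, and ion pairs generally hold more tightly in acetone than in water. To leave, the anion needs a competitor to replace it or enough base to neutralise the bed, and fresh acetone supplies neither. Leftover acetate might reclaim some protons, but the exchange sites vastly outnumber nanograms of analyte, and these very strong acids are the last to give up their ionic form.

What settles it for me is the sorbent she has specified. This is a conventional weak anion exchanger whose piperazines have just been protonated at pH 4, and retaining acids through a neutral organic wash is its ordinary job. Fat has no such charge to hold it, so it leaves in the acetone and makes the film. The acids should stay until ammonia deprotonates the amines and methanol carries them out, in amounts much too small to see.

I therefore expect her interpretation to be correct. She should spend her one analysis per sample on the ammoniated methanol, sending the blanks and spiked milk with it as planned. The labelled standards will correct modest losses, and there is no reason to delay the batch.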